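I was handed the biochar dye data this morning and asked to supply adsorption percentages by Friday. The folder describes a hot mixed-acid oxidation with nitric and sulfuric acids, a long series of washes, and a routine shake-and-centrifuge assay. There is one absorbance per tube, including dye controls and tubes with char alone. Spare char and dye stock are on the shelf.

I need full spectra before I promise any numbers. I'll repeat the incubation, subtract the char-only spectrum, and see whether the dye band matches the control's position and shape within replicate scatter.

Washing doesn't reassure me, since char oxidized this hard can still shed fragments that apparently bind dye and lengthen its peak wavelength by roughly 35 nm. My single readings would mistake that for uptake, and a dye-free blank cannot reproduce it.

If the bands match and dye spiked into leachate reads correctly, I'll calculate. If they shift, Friday's report will say this assay cannot quantify adsorption.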